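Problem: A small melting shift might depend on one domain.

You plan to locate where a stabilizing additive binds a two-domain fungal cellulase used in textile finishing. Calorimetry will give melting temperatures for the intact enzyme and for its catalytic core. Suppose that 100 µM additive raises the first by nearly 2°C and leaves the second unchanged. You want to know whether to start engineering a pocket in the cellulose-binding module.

A small shift that vanishes with a domain can come from a mere detergent, as it does with CHAPS and human Hsp70. This has not been established for cellulases, but it is cheap to control for. Detergents can destabilize proteins too, and findings differ between laboratories, so measure the direction and size yourself.

Scan both enzyme forms in triplicate in matched buffer with vehicle, additive, 100 µM CHAPS and a known ligand. Subtract each form's vehicle melting temperature. If CHAPS mirrors the additive, keep the additive but regard its site as unknown. If CHAPS is inactive or acts oppositely, keep the module under consideration.

In both cases, follow with isothermal titration calorimetry on each form, correcting for dilution heats and including the known ligand as a positive control. Begin engineering if binding saturates and requires the module, or if a structure places the additive there. Otherwise, weak and nonspecific binding both remain possible, so leave the module unaltered for now.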